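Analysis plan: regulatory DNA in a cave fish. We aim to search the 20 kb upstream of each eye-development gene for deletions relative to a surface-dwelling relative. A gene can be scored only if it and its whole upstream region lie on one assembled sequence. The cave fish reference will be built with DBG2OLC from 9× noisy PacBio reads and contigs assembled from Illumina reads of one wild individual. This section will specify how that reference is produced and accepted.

Fragmentation would remove genes from our analysis, so we will not default to using every contig. Depth and length filtering of contigs improves DBG2OLC assembly length and contiguity in the spider Stegodyphus dumicola at comparable PacBio coverage. Our own runs must show whether this fish benefits.

We will take the typical depth of long contigs from a depth-versus-length plot. Inputs will be all contigs, those exceeding 300 bp, and those also at 0.5 to 1.5 times that depth, with an additional lower floor if the fish is heterozygous. Runs will share all parameters, including `LD 0` to regenerate compressed reads.

We will compare assembly length and N50, the piece length at or above which half the assembly lies. Because a misjoin could mimic a deletion, the leading filtered assembly and the unfiltered one will both be polished with all quality-passed short reads. We will then assess BUSCO conserved-gene completeness and duplication, short-read mapping, and sites where multiple long-read alignments end together.

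Upstream regions will come from a filtered assembly only if it gains without losing quality, with length-only filtering preferred in a tie. Otherwise we will extract them from the unfiltered assembly.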